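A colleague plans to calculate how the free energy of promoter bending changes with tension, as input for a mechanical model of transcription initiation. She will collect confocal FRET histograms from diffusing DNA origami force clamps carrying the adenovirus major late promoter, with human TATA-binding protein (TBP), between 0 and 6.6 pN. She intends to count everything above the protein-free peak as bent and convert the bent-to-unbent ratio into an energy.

Counting all new signal as bent would put unassigned molecules into her energies. TBP on these clamps brings extra density at efficiencies of about 0.4–0.5, which free duplexes with TBP lack and protein-free clamps cannot reveal. The error matters most where bending is rare. If the middle and bent areas were equal, pooling them would double the ratio and shift the energy by about 0.7 kT.

She should first measure the same labelled promoter as a free duplex, with and without TBP. Next, she should fit normalised clamp histograms with unbent, middle and bent Gaussians, letting the middle area float wherever the outer peaks are well separated. If the duplex lacks the density and its area holds steady across forces within replicate error, fixing that area is a workable choice.

The energy is then ΔG = −kT ln(bent area/unbent area). Since fixing an area that really varies could distort the slope against force, she should compare slopes with the middle term omitted, fixed and free. Pass the slope to the model once those fits support the same conclusion.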